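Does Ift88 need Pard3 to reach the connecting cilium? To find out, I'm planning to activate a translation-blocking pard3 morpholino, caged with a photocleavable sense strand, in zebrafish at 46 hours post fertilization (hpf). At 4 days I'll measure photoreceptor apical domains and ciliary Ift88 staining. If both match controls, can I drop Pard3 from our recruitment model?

Matching measurements can arise because Pard3 is unnecessary or because it is still there. Uncaging from roughly 42 hpf onward tends to leave little visible effect at 4 days, although that is only an informal observation. Uncaging at 30 hpf shrinks the apical fraction by over half, while sacrificing around half the rods. Move your exposure to 30 hpf, allow at least 20 minutes of UV, and include injected siblings that get none. Keep Pard3 in your model unless Ift88 stays normal with Pard3 loss confirmed by staining.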